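A hurried reader of thymus qPCR results might conclude that every cell type positive for a transgene makes its protein. But the ordinary assay counts RNA from both DNA strands, and only one encodes the protein. The other may explain unexpected positives. Any detector that pools two sources can exaggerate the one we care about.

**Exercise.**

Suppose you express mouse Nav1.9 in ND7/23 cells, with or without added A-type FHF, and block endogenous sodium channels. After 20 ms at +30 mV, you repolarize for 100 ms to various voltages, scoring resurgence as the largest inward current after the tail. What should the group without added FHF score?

**Solution.** The maximum ignores timing, much as qPCR ignores strand. Human Nav1.9 in HEK293 cells carries a slowly growing, sustained current even without FHF, probably window current. If the mouse channel does likewise, this group will score above zero, falsely suggesting resurgence.

The human channel's true FHF-mediated resurgence peaks about 2 ms after repolarization. Check yours by overlaying normalized traces from both groups to find an early hump, then extending the step to 1 s, when only the slow current should remain. Measure between the control tail and the slow rise, starting near 4 ms if the traces agree. List the late current separately, neither calling it resurgent nor subtracting it as baseline.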